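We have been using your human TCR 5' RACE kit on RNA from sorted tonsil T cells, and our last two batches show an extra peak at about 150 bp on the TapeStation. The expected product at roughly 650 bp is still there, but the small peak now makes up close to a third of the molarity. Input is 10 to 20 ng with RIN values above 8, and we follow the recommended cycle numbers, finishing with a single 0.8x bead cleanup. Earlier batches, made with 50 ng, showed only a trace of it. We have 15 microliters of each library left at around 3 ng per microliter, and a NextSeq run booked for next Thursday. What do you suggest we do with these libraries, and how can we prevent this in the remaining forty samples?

The 150 bp peak is most likely adapter or primer dimer, and you should be able to rescue these libraries before Thursday with another bead cleanup. Don't run them as they are, because short fragments cluster preferentially and could take well over a third of your reads.

You have about 45 ng of each, which is enough. Try this on one library first:

1. Bring the volume to 50 microliters with 10 mM Tris, pH 8, so the bead ratio is easier to control.
2. Add 35 microliters of well mixed, room temperature beads (0.7x) and bind for five minutes. Save the supernatant until you have confirmed recovery.
3. Wash twice with fresh 80% ethanol, dry briefly without letting the pellet crack, and elute in 15 microliters.
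4. Rerun the TapeStation, aiming for dimer below about 1% of molarity, and quantify by qPCR. Even 60% recovery leaves roughly 4 nM.

If the peak persists, pool the libraries by their 650 bp molarity and clean the pool again, or gel purify about 450 to 900 bp.

The likeliest cause is the lower input, which leaves primers more opportunity to react with each other. For the remaining forty samples:

1. Return to 50 ng wherever possible, concentrating dilute RNA if needed.
2. Make two final cleanups routine for lower inputs, at 0.8x and then 0.7x.
3. Set up PCRs on ice and avoid adding cycles to recover yield. If dimer remains troublesome, test half the primer concentration in the final PCR.

A deteriorating reagent or bead lot is less likely. To check, run one RNA at 50 and 10 ng alongside a no-template control. If the 50 ng library now has substantial dimer too, try fresh beads, then fresh reverse transcription reagents.

Record the input for every sample, since less RNA captures fewer clonotypes and could look like a biological difference between batches.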